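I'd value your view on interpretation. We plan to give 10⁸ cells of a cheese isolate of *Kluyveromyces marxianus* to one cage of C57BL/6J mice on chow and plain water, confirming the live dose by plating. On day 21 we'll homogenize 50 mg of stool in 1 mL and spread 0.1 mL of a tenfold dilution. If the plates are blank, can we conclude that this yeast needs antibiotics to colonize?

A dead inoculum is the first thing a reviewer would suggest, and your live count answers that.

My concern is that you would be judging a newcomer among established residents from one coarse measurement in one place. Competition can hold a population very low without eliminating it, and an outcome in one community need not repeat in another.

Your residents are the untreated gut bacteria, and one colony on your plate represents 2,000 CFU/g. Carriage below that could easily be scored as absence, leading you to adopt antibiotics and sacrifice the microbiota unnecessarily.

The yeast *Candida glabrata* shows why this range matters. One gavage of 10⁸ cells can persist in untreated C57BL/6J mice for three weeks at about 10³ CFU/g of cecum. That finding belongs to one facility, while elsewhere it can be cleared within days, for reasons unknown. For your species, low carriage is only a suspicion, but blank plates wouldn't exclude it.

To find out, spread a plain-water pilot over several cages, with separate saline controls. Sample each mouse on days 1, 3, 7, 10, 14, 17 and 21, and finish by plating the cecum. Use undiluted homogenate to bring the limit to 200 CFU/g, and confirm the colonies' identity. A late plateau in most mice, with negative controls, would show that antibiotics aren't needed. If the yeast still disappears, report clearance to below that limit under your facility's conditions.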